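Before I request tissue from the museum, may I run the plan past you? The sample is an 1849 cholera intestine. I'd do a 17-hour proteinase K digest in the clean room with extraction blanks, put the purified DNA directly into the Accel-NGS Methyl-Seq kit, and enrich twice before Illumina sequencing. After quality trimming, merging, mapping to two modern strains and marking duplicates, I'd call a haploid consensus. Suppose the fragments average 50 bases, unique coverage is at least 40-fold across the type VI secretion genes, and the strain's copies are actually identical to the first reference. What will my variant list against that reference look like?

That kit builds libraries from single strands, which suits short, nicked DNA, and since you are skipping bisulfite treatment, intact cytosines will still read as C. It does copy uracil, so cytosines deaminated during storage will appear as T, mostly near fragment ends.

Could those pass for mutations? They would have to dominate the reads at one position. Damage strikes molecules independently, and your forty or more unique fragments have staggered ends, so only some place a given base in the vulnerable zone. Even if roughly 20% of terminal cytosines were converted, with much less internally, I'd expect only zero to a few altered reads at a typical site. Reads from the opposite strand retain the correct information, and marking duplicates stops one damaged molecule from voting repeatedly. The true base wins comfortably.

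Your variant list across the type VI secretion genes should therefore be empty, with a consensus identical to the first reference. Any deamination will show up as scattered C-to-T mismatches in individual reads, or G-to-A in reverse-mapped ones.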